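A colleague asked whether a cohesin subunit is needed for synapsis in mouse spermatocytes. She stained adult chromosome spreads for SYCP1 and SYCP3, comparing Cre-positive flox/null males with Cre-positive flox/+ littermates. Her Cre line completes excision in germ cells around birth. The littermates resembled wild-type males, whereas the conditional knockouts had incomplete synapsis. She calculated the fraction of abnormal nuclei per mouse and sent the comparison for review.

The control is appropriate. An induced heterozygote becomes questionable when one allele's protein is incorporated into a structure and then cleaved or degraded. Losing installed subunits can cause a partial defect even if one gene copy ordinarily suffices, and the baseline must then come from animals in which no target protein is destroyed.

Here, Cre removes DNA around birth, long before the scored cells enter meiosis. The littermates assemble their meiotic chromosomes using protein from the remaining allele, and nothing attacks it afterward. Their germ cells are ordinary null heterozygotes. Their normal spreads also address gene dosage and Cre toxicity.

She should proceed as planned, scoring comparable meiotic stages blind and comparing the per-mouse fractions, with the animal as the replicate. Her conclusion should be that the subunit is required for normal synapsis, since early deletion cannot isolate a maintenance role.

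A later degron experiment would need a fresh check of heterozygotes with and without induction, because evidence on their vulnerability is narrow and varies between laboratories.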